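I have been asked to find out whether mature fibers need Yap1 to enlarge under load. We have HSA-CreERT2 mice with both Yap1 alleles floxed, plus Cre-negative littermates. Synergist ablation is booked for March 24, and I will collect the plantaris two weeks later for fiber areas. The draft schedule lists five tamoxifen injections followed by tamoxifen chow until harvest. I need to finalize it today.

The chow has to go. Overload activates satellite cells, whose progeny turn on HSA as they differentiate. With tamoxifen around, they could lose Yap1, probably before fusing, and I might blame mature fibers for their defect.

I'll inject March 6–10, then stop for good. I'll confirm deletion in unoperated muscle and use in situ hybridization to measure how much Yap1 fusion restores within fibers. If plenty returns, normal growth is inconclusive.

The evidence is indirect and labs disagree, so I'll also test sorted day 5 myogenic cells, including differentiating ones, for recombination.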